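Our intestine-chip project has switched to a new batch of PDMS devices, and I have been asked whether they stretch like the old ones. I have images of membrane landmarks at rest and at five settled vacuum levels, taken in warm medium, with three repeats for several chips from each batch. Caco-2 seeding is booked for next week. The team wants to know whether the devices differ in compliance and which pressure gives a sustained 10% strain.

These chips have no cells in them yet, so everything that resists the vacuum belongs to the device, which is exactly what I was asked about.

I would be wary of still images if I were judging a mature epithelium. Such tissue can be too soft to change static stretch while adding enough damping to lengthen recoil by about half. I would then fit the retardation time after release and compare it with the stripped chip's value. Labs report mixed success with that, so anyone using it should first verify the difference on their own rig. Here there is no tissue contribution to uncover, and an ordinary static calibration is right.

1. I will check the acquisition notes to confirm that both batches had the same temperature, magnification and pressure settings.
2. I will pick two sharp landmarks along the stretch direction, at the same channel position in each chip. The membrane can move vertically, so I will retake any blurred images.
3. I will measure resting spacing L₀ and settled spacing L, then calculate ε = (L − L₀)/L₀.
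4. For each chip, I will plot strain against vacuum magnitude P, fit ε = cP and inspect the residuals for curvature or an offset. The slope c is the device's compliance.
5. I will compare slopes between batches, treating each chip as one replicate. The repeats tell me the measurement noise, while the spread between chips sets the uncertainty on the batch difference.
6. I will calculate the working pressure as P = 0.10/c, make sure it lies within the calibrated range and confirm it with one more held stretch. If the plot bends, I will interpolate from the measured curve.

My report will give each batch's compliance and working pressure, with their uncertainties. If the batches agree within our tolerance, the team can keep its existing setting.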